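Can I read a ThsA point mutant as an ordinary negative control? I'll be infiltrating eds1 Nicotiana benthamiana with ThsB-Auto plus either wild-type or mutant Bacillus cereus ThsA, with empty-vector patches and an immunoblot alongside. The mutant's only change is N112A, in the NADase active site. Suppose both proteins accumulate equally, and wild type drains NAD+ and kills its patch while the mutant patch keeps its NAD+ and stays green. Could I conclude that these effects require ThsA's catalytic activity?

Yes, that is the right reading.

The ThsA mutants that mislead people in these leaves have substitutions in the signal-binding SLOG pocket. R371A, for example, depletes more NAD+ than unstimulated wild type without any ThsB, and it kills tissue. Such mutants retain an intact NADase active site, so they are still equipped to consume NAD+.

Your substitution disables the active site itself. Whether pocket mutations release a restraint on the enzyme or let it respond to a plant metabolite, the extra depletion needs working catalysis, and N112A lacks it. Paired with ThsB-Auto, N112A does not kill leaves, and it is the default NADase-negative control for this experiment.

In the outcome you describe, both patches contain the signal producer and equal amounts of ThsA, so what separates them is ThsA's ability to cleave NAD+. Run the infiltrations as planned, and report that outcome as showing that NAD+ depletion and tissue death require ThsA's catalytic activity.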